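Rules of thumb preserve the dimensions and rates of whatever they were first tried on. Used elsewhere, they predict more resemblance than exists. Two things I've read make this concrete.

Simulations yield membrane stiffness from waves shared by both halves of a bilayer. With every atom represented, only longer waves are shared, so a box that served a simpler model may contain too few. The cure starts with estimating that length for the model actually used.

Rats receiving human liver cells undergo bouts of liver injury, ended by a rescue drug. Waiting for weight loss, as one does with mice, loses many animals, probably because damage outruns the warning. The timing has to be worked out in rats.

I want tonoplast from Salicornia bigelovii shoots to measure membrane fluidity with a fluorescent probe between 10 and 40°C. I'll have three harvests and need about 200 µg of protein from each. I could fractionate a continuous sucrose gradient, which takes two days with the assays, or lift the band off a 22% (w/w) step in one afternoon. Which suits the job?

The afternoon method is fast because somebody has already decided where tonoplast settles, in a different plant. Its 1.09 g/mL limit is my version of the small box or the mouse's warning sign. Neither story tells me which way Salicornia departs, but its marker profiles do: the estimate is 1.11–1.13 g/mL, roughly 26–31% sucrose. Most tonoplast would go through the step. My probe would glow in whatever lipid remained, and I'd report that as vacuolar fluidity.

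I'll use the continuous gradient, since lightest doesn't reliably mean tonoplast. That means 20–45% sucrose, 100,000 × g, about 14 hours at 4°C, and twelve fractions checked on the refractometer. I'll pool by V-ATPase signal, checking plasma membrane, thylakoid, endoplasmic reticulum and mitochondrial markers because deeper cuts risk contamination. If I want speed in future, I can build two steps around that measured density and collect between them.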